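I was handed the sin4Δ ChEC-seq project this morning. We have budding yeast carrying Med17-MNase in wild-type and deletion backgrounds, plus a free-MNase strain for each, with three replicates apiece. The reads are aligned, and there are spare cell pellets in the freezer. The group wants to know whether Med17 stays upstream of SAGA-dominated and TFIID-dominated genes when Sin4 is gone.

My first thought is to divide each fusion by its matching free MNase. But that assumes the deletion leaves the control alone. Free MNase is expressed from a promoter, and I am mutating a transcriptional regulator. More enzyme or more open chromatin could raise its upstream signal even after depth scaling. If the control alone doubled, I would report halved binding where nothing had changed.

So I will start by blotting both proteins in both backgrounds and overlaying the scaled control tracks. If either check shows a difference, I need a denominator from inside each library. Transcription end sites (TESs) fit, since they are accessible, should lack Mediator, and saw the same enzyme dose and digestion.

For every gene, I will sum the 500 bp upstream of the start site, minding strand, to get U, and the 500 bp centered on its TES to get T. I will convert both to counts per million and average the replicates that agree. Then I need E = log2(U/T) for each strain and D = E(sin4Δ) − E(wild type). A Wilcoxon rank-sum test will compare E between genotypes in each gene class.

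Small denominators worry me, so I will set a minimum T where replicate ratios turn erratic. I will also rerun without TES windows that overlap a neighbor's bound upstream region.

Free MNase gets its own E, plotted alongside, and I will neither divide by it nor subtract it. It should be low and similar in both backgrounds, with wild-type Med17 well above it. If it moves as much as Med17, I cannot claim a binding change.

This plan fails if Med17 binds gene ends or the deletion selectively changes their accessibility. It gives relative enrichment, may miss small losses, and leaves weaker signal ambiguous if the fusion is scarcer. Its validation is thin, so I will stick to gene classes and ask for ChIP on anything important.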